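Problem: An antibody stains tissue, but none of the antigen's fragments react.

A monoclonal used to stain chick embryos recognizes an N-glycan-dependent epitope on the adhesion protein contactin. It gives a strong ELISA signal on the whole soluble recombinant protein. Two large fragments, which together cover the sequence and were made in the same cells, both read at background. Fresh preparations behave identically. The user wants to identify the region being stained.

Likely explanations: The epitope may span the cut or require the assembled protein. It may also sit within one domain that binds well alone despite failing inside a larger fragment. That behavior is sparsely documented and its mechanism is unsettled, but it is easy to check.

Action: Obtain every individual domain from both negative fragments. Run dilution series beside the fragments and whole protein, using the original antibody isotype and, where possible, two control antibodies per domain.

If a domain reacts: Treat it as a lead. Make one knockout for each of its N-linked sites, without skipping complex glycans, and look for a reduced ratio of mutant to wild-type curve area. Then test those knockouts, singly and jointly, in whole soluble contactin, along with a domain deletion. Unaltered binding leaves the assignment unconfirmed, since the glycan may be dispensable or replaceable there.

If no domain reacts: Map by mutating sites directly in the whole protein. In either case, remember that embryonic tissue may glycosylate contactin differently from cultured cells.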